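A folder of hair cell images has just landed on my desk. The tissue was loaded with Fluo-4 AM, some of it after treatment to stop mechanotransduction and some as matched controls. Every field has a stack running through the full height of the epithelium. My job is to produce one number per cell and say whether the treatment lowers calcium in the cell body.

My main decision is where to measure. The bright area just under the bundle is inviting, but much of its light seems to come from dye caught in organelles, and it goes on shining after the channels close. Even fifteen minutes of loading at room temperature leaves some. A box there could show no effect, and a whole-cell outline would dilute one.

So I want the basal half. I will make side views, check for saturation, and trace intensity down a few cells from each condition to see where the spots end. My boxes will run from mid-soma to just short of the bottom membrane, with the top lowered for everyone if the spots demand it. I will drop extruding or splayed cells on shape, and express mean intensities relative to the matched controls.

In chick cochlea, losing tip links roughly halves this signal, though I cannot assume that for every preparation. If my bundles darken and my somata do not, I will recheck the boxes for spots. Whatever I get is a fluorescence ratio, without calibration to concentration.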